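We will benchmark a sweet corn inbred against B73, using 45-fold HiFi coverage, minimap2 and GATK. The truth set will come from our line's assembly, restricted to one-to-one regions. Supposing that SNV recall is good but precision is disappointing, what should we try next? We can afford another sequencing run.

Your pipeline has vast numbers of chances to mistake something ordinary for something new, and systematic mistakes survive repetition. Likewise, failed gene disruptions overcount essential malaria genes, however often a faulty construct is retried.

Here, reads from sequence absent in B73 can map confidently to repeats within your scored regions. They add false SNVs, potentially costing more than polyploidy would, and extra depth can make matters worse.

Hold off on sequencing, and keep minimap2. Limited evidence puts Winnowmap2's F1 lower in divergent plants, although they draw level in humans. Simulate 10-fold and 30-fold reads from your assembly, then compare the full sets with reads having over half their bases from one-to-one regions. If that filter rescues precision, try a closer reference or pangenome, and benchmark again, since neither is a proven cure.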